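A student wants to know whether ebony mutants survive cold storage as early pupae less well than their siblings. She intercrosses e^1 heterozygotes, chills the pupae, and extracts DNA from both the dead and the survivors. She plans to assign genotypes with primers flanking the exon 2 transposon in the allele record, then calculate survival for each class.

**1. What would a hasty analysis get wrong?**
It could report that no mutants survived. Homozygous e^1 flies can give wild-type-sized products at this site, so mutants would be counted as wild type.

**2. How can she find out?**
Results differ among laboratories, so she should test her own dark homozygous adults. A wild-type-sized band disqualifies the assay.

**3. What should she use instead?**
She can repeat with e^11, which lacks detectable protein despite elevated mRNA. She should locate and flank its roughly 500 bp deletion, checking that known heterozygotes show both bands.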